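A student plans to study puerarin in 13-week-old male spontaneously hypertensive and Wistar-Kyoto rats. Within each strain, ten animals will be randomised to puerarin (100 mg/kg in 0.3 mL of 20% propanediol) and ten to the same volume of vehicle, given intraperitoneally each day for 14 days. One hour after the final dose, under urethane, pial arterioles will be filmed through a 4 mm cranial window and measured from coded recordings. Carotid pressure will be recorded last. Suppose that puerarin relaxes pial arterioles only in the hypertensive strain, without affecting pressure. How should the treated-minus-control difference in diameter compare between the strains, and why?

The treated-minus-control difference should be positive in the hypertensive rats and close to zero in the Wistar-Kyoto rats. Relaxing arteriolar smooth muscle at an unchanged distending pressure widens the vessel, and because puerarin leaves pressure alone, there is no autoregulatory response to a pressure change to add to or subtract from that widening.

The preparation could undo this if anaesthesia and surgery left the arterioles fully dilated, with no tone for puerarin to remove. Pial arterioles normally keep substantial tone and reactivity under urethane in a carefully made window, however. Any modest shift from the anaesthetic, surgery or propanediol is shared by treated and vehicle animals of the same strain, so it largely drops out of the subtraction. The same applies to the narrower, remodelled arterioles expected in hypertensive rats, since each strain is compared with its own randomised controls. Carotid cannulation could disturb cerebral flow, but it comes after filming and cannot affect the recorded diameters.

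The straightforward prediction therefore holds. Treated hypertensive rats should have wider arterioles than their vehicle controls, although not necessarily as wide as those of normotensive rats, while the two Wistar-Kyoto groups should differ only by sampling variation. With the animal as the unit of analysis, this is a strain-by-treatment interaction, with the larger difference in the hypertensive strain.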